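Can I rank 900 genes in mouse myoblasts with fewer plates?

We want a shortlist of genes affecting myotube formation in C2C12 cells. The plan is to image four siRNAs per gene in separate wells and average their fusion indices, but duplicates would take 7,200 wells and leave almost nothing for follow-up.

Try pooling each gene's four siRNAs, which needs 1,800 wells. Separate wells can cost more without ranking better in HeLa kinome screens, but results are mixed between labs, so test your myoblasts. Run one plate's worth of random genes in both formats, twice. Correlate each format with averaged independent siRNAs from a different supplier, and bootstrap the gap over genes, expanding the test if it is uninformative. Stay with singles if they clearly win. If you can exclude a meaningful loss, screen duplicate pools and put the savings into new sequences for your shortlist.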